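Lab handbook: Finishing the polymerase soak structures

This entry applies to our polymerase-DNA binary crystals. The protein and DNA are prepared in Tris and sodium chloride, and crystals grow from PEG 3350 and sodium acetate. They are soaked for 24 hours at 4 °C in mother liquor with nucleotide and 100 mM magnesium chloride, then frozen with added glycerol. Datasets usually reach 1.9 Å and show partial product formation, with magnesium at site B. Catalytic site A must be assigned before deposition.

1. Check every cation the crystal has met, because this determines the candidates. Crystals grown in concentrated calcium can keep it as the main ion at site A despite a long magnesium soak. Ours encounter only sodium and magnesium as metals, so build the site in the usual way, with no calcium component.

2. Place magnesium in the peak and refine with loose distance restraints, so that the data determine the geometry. Leave the site empty if there is no density.

3. Measure the metal-oxygen distances. Keep magnesium for octahedral coordination near 2.1 Å, and try sodium at about 2.3-2.5 Å. Both ions have 10 electrons, so geometry must separate them. Intermediate distances may reflect a mixture.

4. Refine site A, site B and the product fraction independently, since product accumulates during the soak while metals can come and go.

5. Inspect the difference map and compare the metal's B-factor with those of its ligands. A flat map and similar values show that the ion accounts for the scattering. Accept the assignment and report its occupancy as approximate.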